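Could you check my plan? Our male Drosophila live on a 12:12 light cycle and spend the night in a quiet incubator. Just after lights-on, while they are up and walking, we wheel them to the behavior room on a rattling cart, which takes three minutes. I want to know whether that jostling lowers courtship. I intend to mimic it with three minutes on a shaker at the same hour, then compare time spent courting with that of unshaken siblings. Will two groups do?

Yes, two groups will answer your question.

Shaking needs a more elaborate design when it keeps males awake for hours. Counting from lights-on at ZT0, shaking from ZT12 to ZT0 leaves morning courtship roughly intact, ZT16 to ZT4 lowers it, and 16 hours impairs it severely. A deficit could then reflect either lost sleep or mechanical stress, so you would add a group given the same total shaking in a shorter window with the same end time.

Your males have a quiet night and are jostled for three minutes when already awake. They lose essentially no sleep, and the mechanical disturbance is exactly what you want to measure.

Go ahead and assign siblings of the same age at random to the running shaker or an idle one. Handle the vials identically, and allow the delay that normally follows the cart ride. Film both groups side by side for 10 minutes with the same type of female. Score the fraction of time spent courting without knowing the treatment, and report the difference with a confidence interval.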